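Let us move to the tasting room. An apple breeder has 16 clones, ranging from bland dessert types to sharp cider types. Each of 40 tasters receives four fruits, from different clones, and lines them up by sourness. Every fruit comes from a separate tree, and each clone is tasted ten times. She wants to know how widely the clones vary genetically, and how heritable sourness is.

Ask yourselves what she learns when a clone is sourest nearly every time. It might lead by three units or by ten, and the cards would look much the same. Its estimate is extreme, and you might expect that to exaggerate the spread. But its variance is vast, so a weighted analysis barely counts it. The blandest clone suffers the same fate. She ends up describing the middle of her collection, and the genetic SD comes out low even though the order is good.

Her biggest decision is therefore replication. With genetic SD under twice residual SD, around 30 tastings per clone generally do. Past that point she may need more than 100. Those numbers were worked out for sets of three, so for sets of four they need checking.

Here is the calculation. First, fit a Thurstonian model, in which perceived sourness is a clone mean m plus normal noise of variance one, with a reference clone at zero. Second, invert the observed information matrix to get covariances. Third, choose quasi-variances q that minimize [log(qi + qj) − log Var(mi − mj)]², summed over all pairs.

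Now stop and draw q against m. Some curvature is expected, but ends that shoot upward signal underestimation. Note any clone that is invariably top or bottom, because its estimate is not finite. Throwing it out only trims the spread again. She must collect more tastings or settle for the order.

If the picture is sound, use REML to fit mj = intercept + gj + ej, weighting by 1/q. The variance of the random clone effects g is the genetic variance. Cullis heritability is 1 − v/(2 × genetic variance), v being the mean prediction error variance of clone differences. Treat values below about 0.25 cautiously.

Finally, simulate the panel, rank the simulated values and repeat everything, tracking bias and failed fits. Try spreads larger than the fitted one, since that is the number under suspicion.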